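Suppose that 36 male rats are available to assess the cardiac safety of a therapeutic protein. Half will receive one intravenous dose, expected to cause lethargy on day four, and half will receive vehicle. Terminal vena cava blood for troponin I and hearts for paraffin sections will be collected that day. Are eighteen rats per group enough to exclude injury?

Every animal is measured at one moment, long after the trigger, and replication cannot recover a signal that has already gone. When a gene needed by mouse sperm precursors is deleted, for example, affected cells die, so late samples mostly contain cells that escaped.

Here, troponin could leak early and be cleared, making a harmful protein seem safe. In mice, it can be high during apparent health and normal during illness despite lasting damage, probably because release subsides. Laboratories disagree on whether it falls after 36 hours or remains raised at 48, and in rats the pattern is only a suspicion.

Check it by dividing the animals among 6–8, 24 and 48 hours, with six treated rats and six controls at each. Fix some heart in glutaraldehyde for electron microscopy, since paraffin sections may look normal despite injury.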